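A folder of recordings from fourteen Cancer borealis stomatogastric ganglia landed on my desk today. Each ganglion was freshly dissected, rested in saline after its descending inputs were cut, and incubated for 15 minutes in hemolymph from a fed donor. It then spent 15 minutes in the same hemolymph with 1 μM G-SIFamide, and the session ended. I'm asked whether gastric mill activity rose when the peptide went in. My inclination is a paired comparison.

Could anything earlier have blunted the response? That happens after G-SIFamide has been given in hemolymph, or at 10 μM in saline, which suppresses gastric mill activation for hours. But these ganglia met the peptide only once, at the very end, so neither measurement follows such an exposure. Pairing is fine.

I'll count inferior cardiac bursts of at least one second in matching windows, confirm the accompanying pyloric interruptions and gastric activity, and subtract each ganglion's hemolymph-only count. Then I'll run a signed-rank test on the fourteen differences.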